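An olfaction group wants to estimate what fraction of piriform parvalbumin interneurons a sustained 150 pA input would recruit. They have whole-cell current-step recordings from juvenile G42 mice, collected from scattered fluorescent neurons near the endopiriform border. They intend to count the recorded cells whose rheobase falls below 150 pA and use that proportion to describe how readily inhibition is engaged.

Begin with how a cell enters the dataset. Let nₖ be the local abundance of type k and pₖ its probability of being labeled. Its share of fluorescent cells is

wₖ = nₖpₖ / Σⱼnⱼpⱼ.

If a fraction fₖ of that type fires, measured recruitment is F = Σₖwₖfₖ.

Reducing every p equally leaves F unchanged. But regional transgene expression can alter each p separately, so sparse labeling can shift the weight onto another type. Recording more cells cannot remove that bias.

Here the consequence is large. Threshold current scales roughly as ΔV/R. Piriform G42 cells are adapting neurons near 450 MΩ, about six times the resistance of local PV-Cre cells. Thus 150 pA should fire a typical G42 cell while leaving a typical PV cell silent.

The remedy is to sample the class independently. Record piriform PV-Cre cells and verify parvalbumin by staining. Standardize each intrinsic property across both groups as (value − mean)/SD, then cluster by Ward's method. If G42 separates, calculate recruitment from PV-Cre rheobases. Existing threshold estimates are coarse, so measure them directly.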